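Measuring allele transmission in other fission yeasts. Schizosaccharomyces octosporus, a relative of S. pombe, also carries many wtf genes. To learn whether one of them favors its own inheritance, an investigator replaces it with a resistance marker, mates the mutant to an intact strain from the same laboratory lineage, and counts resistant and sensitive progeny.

A common lineage does not ensure matching wtf genes. Gene conversion during routine crossing can make a paralog protective against the driver, concealing drive while all markers remain correct. Before mating, identify the paralogs most similar to the target's poison, particularly antidote-only copies. Sequence them completely in each parent, using unique flanking primers, and search for driver-derived tracts. Delete any suspect from both parents and compare transmission with and without it. Direct evidence for such suppressors arising is thin and comes from S. pombe, so this genetic confirmation is essential.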